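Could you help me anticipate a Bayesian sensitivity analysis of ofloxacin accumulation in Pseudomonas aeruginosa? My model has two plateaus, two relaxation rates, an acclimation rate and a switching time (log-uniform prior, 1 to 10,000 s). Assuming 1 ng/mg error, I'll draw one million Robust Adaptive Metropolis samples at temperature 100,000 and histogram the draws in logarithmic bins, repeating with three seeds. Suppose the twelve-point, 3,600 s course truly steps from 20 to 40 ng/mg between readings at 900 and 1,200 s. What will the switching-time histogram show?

The deciding quantity is the misfit after division by the temperature. I take your sampler to temper the likelihood in the usual way, leaving the prior intact. A temperature of 100,000 then inflates your 1 ng/mg error by its square root, to about 316 ng/mg, against a step of only 20 ng/mg.

Putting one reading on the wrong plateau costs 20²/2 = 200 log-likelihood units, which would be decisive at temperature 1. At your temperature it costs 0.002. Even getting all twelve readings wrong by that much costs just 0.024, reducing the weight by about 2%. The chain therefore has almost no reason to prefer the true switching time. A million draws and three agreeing seeds will only describe this flattened distribution more precisely.

A log-uniform prior puts equal mass in equal logarithmic bins, so each of your four decades gets about a quarter of the draws, and the 900–1,200 s interval gets about 3%. If the plateau priors allow hundreds of ng/mg or more, integrating over them could add a broad tilt, but that would not locate the step. To learn what the data constrain, run at temperature 1, or use parallel tempering and keep the cold chain.

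As planned, the histogram will be essentially flat from 1 to 10,000 s, reproducing your prior, with no meaningful peak at 900–1,200 s.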